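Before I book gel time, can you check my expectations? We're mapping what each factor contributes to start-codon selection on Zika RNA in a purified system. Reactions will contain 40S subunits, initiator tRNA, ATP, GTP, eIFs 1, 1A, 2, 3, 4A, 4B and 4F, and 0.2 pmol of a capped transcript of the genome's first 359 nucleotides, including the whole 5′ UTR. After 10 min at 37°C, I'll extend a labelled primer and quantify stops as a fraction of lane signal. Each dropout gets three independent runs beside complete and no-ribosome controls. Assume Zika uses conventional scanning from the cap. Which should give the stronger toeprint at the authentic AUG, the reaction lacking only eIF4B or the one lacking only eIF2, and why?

A toeprint at the authentic AUG requires a 40S subunit held there by pairing with initiator tRNA. In conventional scanning, eIF2 with GTP delivers that tRNA, so each complex needs one ternary complex. By contrast, eIF4B stimulates the eIF4A helicase, which retains activity with eIF4F alone.

In an assumed volume of 20 to 40 µl, 0.2 pmol of RNA is roughly 5 to 10 nM. Typical picomole amounts of subunits and factors would provide a roughly tenfold or greater excess, and ordinary nucleotide concentrations should last the incubation. The main kinetic concern is that the structured leader could slow scanning without eIF4B enough to leave both dropouts at background. At a rough rate of a few nucleotides per second, crossing about 107 nucleotides takes under a minute, against ten minutes available. Recruitment and hairpin unwinding may be much slower and could reduce yield substantially, but stable complexes accumulate throughout the incubation. A tie would require an almost complete block, which is less likely than a partial loss with eIF4A and eIF4F present.

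The short transcript might also misrepresent factor requirements, since it lacks long-range pairing with the 3′ end. However, it retains the cap, the whole leader and about 250 coding nucleotides, ample for the nearby capsid hairpin, the ribosome and a primer. Missing distal sequences could alter the degree of eIF4B dependence, but reversing the ranking would require an efficient alternative means of delivering initiator tRNA, which truncation does not supply.

The reaction lacking only eIF4B should give the stronger toeprint, about 15 to 17 nucleotides downstream of the A of the AUG, though probably weaker than the complete reaction. The reaction lacking eIF2 should resemble the no-ribosome control at that position, because scanning subunits cannot recognise the start codon without delivered initiator tRNA.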